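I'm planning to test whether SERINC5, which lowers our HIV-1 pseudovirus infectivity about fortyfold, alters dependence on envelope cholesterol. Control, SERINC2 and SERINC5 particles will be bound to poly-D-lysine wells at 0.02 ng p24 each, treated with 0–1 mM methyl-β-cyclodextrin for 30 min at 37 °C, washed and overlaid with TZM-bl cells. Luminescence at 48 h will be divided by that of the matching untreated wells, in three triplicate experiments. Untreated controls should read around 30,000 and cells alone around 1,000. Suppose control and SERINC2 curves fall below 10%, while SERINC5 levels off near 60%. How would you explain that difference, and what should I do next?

Start with what the cells contribute. TZM-bl cells make some luciferase without infection, and your division leaves that in. Controls have about 29,000 counts of viral signal, so at equal p24 a fortyfold reduction gives SERINC5 about 725, for a total near 1,725. If cyclodextrin abolished its infectivity completely, the wells would still read 1,000, which is 58% of untreated. The same complete loss takes controls to about 3%. That accounts for essentially the whole difference you describe.

The other materials could have side effects. Residual cyclodextrin could extract cholesterol from the reporter cells, but washing should leave very little, and it would reach all groups alike. Poly-D-lysine promotes particle and cell attachment, while treatment and washing might remove some virus. To mimic this result, though, SERINC5 particles would need to be retained many times better than the others, which is unlikely for such similar particles and unnecessary to explain the numbers.

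I would read the 60% plateau as the assay floor, giving no evidence that SERINC5 changes cholesterol dependence. Subtract the cells-only signal from both treated and untreated wells before dividing, using virus-free wells taken through the same coating, cyclodextrin and washes. The plateau should then fall to around zero, although 725 counts over a background of 1,000 will give a noisy curve.

Next, raise the SERINC5 input roughly twenty- to fortyfold, to 0.4–0.8 ng p24, so that its untreated signal approaches the control's, and confirm that signal is linear with input. Include control particles at that higher p24 too, if they stay in range, to check that particle load does not shift the curve. Fusion inhibitor wells will confirm the floor. Only a shift in the corrected dose response, measured well above background, would support real resistance.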